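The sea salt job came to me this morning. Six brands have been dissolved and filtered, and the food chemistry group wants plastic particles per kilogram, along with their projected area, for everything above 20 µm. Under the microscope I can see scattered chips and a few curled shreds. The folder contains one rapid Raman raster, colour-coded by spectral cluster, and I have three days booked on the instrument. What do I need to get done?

The decision that matters most is where the outlines come from. I will take them from photographs and use Raman only to identify each object. Signal weakens towards a particle's edge, so a rapid raster drops rims, misses some particles entirely and breaks others into pieces. It might show only half the particles and a third of their area.

First I will clamp each filter flat and photograph it in darkfield, with the smallest target covering more than about 50 pixels. Touching particles merge, so crowded filters must be remade with less sample.

After a light blur, I will threshold each pixel against its Gaussian-weighted local mean minus a constant. Large and small particles get separate passes, starting with windows of 49 and 9 pixels. A single global threshold can miss a great many.

Next I will mark several images by hand and tune the windows, constants and size boundary to minimise the mean relative error in count, total area and summed Feret diameters. False detections and misses need separate tallies because they cancel in totals. My own markings will be imperfect too.

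Each particle then gets about 20 s of signal at its centre and a library match. On curled shreds I will move the point well inside the material. I will also try several spots on some particles to confirm that one is representative. Mixed or barely visible particles may still need careful mapping.

Finally I will count confirmed plastics, sum their optical areas and divide by the salt mass. If I can measure only a random n of the N detected, I will multiply the totals by N/n.

Experience differs between labs, so I should test our existing raster. I will overlay it on the photograph, rejoin split regions and remeasure unassigned particles for longer. Mapped area divided by confirmed optical area gives our own recovery.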